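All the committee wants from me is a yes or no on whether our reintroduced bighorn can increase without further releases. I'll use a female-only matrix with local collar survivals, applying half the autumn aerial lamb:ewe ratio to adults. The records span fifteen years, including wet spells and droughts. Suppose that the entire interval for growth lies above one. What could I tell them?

A lucky run of weather might flatter a short record, but this one includes droughts.

I do notice a denominator identified by sight. Intruders in such a group depress the rate, so applying it to real members understates output. Here, some yearlings of both sexes are probably recorded as ewes. To estimate growth accurately, I would pool all yearlings into the denominator and apply the ratio twice to yearling females.

For that error to produce a false yes, however, it would have to raise growth. Extra ewes can only lower the ratio, and lowering recruitment cannot make this matrix grow faster. Removing the error would leave the herd at least as far above one.

Given that result, I'll keep the ordinary calculation and answer yes, provided that conditions stay similar.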